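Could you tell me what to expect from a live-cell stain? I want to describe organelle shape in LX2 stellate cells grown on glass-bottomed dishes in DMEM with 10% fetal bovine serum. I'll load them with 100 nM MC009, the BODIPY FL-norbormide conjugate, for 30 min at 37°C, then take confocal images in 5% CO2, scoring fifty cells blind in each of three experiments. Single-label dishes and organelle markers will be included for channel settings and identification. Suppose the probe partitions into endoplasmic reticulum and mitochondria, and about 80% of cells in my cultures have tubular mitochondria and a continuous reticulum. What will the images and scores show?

During loading, an LX2 cell remains warm and attached while the lipophilic probe enters its membranes. The main concern is whether this injures it, since norbormide can affect mitochondria and injury would fragment them. However, norbormide's marked toxicity is rat-selective and its mitochondrial effects generally require micromolar concentrations. These human cells receive only 100 nM for half an hour, so toxicity is unlikely to shift the scores appreciably.

The cell then experiences transfer and laser illumination. Prolonged cooling or repeated intense scanning could alter organelle shape, but a brief transfer to a warm stage in 5% CO2, followed by low-power imaging of fresh fields, should do little.

Both organelles will share one channel, which could obscure mitochondria near the crowded nucleus. The thin periphery of these flat cells and the planned markers should resolve that adequately.

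The images should therefore show a fine, continuous green reticulum and nuclear envelope, with thicker mitochondrial tubules and a largely dark nucleus. Some bright round spots may be lipid droplets and should not be scored as mitochondrial fragments. About 80% of cells should show tubular mitochondria and continuous reticulum, or roughly 40 of 50 per experiment, give or take three, and 120 of 150 overall.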